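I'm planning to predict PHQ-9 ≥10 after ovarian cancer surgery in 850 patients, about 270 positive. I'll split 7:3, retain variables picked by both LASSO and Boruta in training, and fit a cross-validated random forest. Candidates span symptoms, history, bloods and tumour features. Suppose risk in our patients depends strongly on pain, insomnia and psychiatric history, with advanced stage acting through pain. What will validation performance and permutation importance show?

Let's start with what permutation importance responds to: the performance lost when we shuffle one variable in the fitted model. If stage acts through pain, and we measure pain reasonably well, stage adds little once pain is known. Could requiring both LASSO and Boruta discard useful tumour information? It could drop weak or purely nonlinear predictors, but those would need substantial independent effects to matter. With about 595 training patients and 189 positives, our three strong predictors should survive both, and losing stage should cost almost nothing.

What else could give the same signal? PHQ-9 contains a sleep item, so insomnia partly overlaps with the outcome. That item contributes at most three points, enough to tip borderline patients and inflate insomnia's importance somewhat, but unlikely to create the strong dependence we are supposing. We can check by rescoring without it. If none of the candidates carried information, we would see a validation AUC near 0.5 and held-out importances around zero, because selection stayed inside training.

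So we should expect good validation discrimination, with an AUC of roughly 0.75–0.85 depending on the actual effect sizes, probably a little below the cross-validated figure. With about 255 validation patients and 81 positives, the 95% interval will be roughly ±0.06. Pain, insomnia and psychiatric history should lead the importance ranking, in an uncertain order. Stage will be dropped or rank low, which is entirely compatible with its causing depression through pain.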